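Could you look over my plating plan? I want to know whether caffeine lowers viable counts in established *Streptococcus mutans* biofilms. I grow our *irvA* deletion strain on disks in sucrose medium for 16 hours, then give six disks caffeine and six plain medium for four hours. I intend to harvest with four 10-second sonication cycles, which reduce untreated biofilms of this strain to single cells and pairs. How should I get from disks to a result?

Your four cycles are a suitable harvest. Caffeine causes trouble when the cells have an intact stress pathway, because it induces the surface lectin GbpC, which seems to fasten them to matrix glucans. Treated biofilms then leave clumps that each form one colony, and sonication has to be calibrated on the toughest treated group. That response to caffeine requires *irvA*, which your strain lacks, so expect both groups to disperse normally.

1. Rinse each disk and place it in the same volume of cold buffered saline.
2. Sonicate for four cycles, keeping the tubes cold, and take your usual look under the microscope.
3. Plate serial dilutions and count plates bearing 30 to 300 colonies.
4. Calculate colony-forming units per disk as colonies × dilution factor × suspension volume ÷ plated volume.
5. Report the difference in mean log10 counts with a confidence interval, treating each disk as a replicate.

You can read a lower count after caffeine as fewer culturable cells on the disk in this mutant.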